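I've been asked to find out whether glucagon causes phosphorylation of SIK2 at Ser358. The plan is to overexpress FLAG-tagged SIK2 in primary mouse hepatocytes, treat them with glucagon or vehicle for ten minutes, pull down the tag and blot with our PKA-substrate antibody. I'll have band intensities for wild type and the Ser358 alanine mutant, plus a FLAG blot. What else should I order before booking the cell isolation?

The usual approach is to mutate the favored serine and expect an empty lane, but here that could make me reject a real site. This antibody detects several sites on SIK2 overexpressed in hepatocytes. The glucagon-induced band survives single alanine substitutions, and it takes three or four together to remove it. I should expect a band in my mutant even if Ser358 is phosphorylated, so I'll budget for more constructs now.

First I need the other responsive sites. I'll send SIK2 from treated and untreated cells for mass spectrometry, keeping partial motif matches among the candidates. Then I'll confirm them on endogenous SIK2 with site-specific antibodies, each validated against its alanine mutant. That step matters because glucagon raises Ser587 phosphorylation on overexpressed SIK2 without consistently raising it on the native protein.

For each construct, I'll divide the phospho-signal by FLAG and subtract the vehicle value from the glucagon value. Ser358 stays on my list, and I'll order triple and quadruple mutants of the responsive sites to run beside wild type and the singles.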